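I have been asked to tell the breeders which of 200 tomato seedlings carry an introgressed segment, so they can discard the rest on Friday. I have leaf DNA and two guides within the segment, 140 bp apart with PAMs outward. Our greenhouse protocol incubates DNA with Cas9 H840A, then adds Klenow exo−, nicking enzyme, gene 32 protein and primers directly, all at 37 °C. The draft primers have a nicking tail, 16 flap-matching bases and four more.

With these primers I could throw away true carriers. Klenow apparently cannot push past the far Cas9, so each first copy will lack the opposite flap sequence. The returning primer would hold on by four bases, further loosened by gene 32 protein, and amplification would never become exponential. I'll extend both 3′ ends inward until the portion beyond the flap, scored alone, has a nearest-neighbor melting temperature above 50 °C, probably 15–25 bases. The flap portions can stay. No seedling gets discarded until a known carrier reads positive.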